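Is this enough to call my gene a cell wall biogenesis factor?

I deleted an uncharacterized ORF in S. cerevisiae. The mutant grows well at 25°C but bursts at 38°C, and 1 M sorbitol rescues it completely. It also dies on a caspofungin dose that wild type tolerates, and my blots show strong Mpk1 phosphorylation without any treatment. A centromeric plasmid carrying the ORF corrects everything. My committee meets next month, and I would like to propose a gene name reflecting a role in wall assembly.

Best answer: So far you can claim only constitutive cell wall stress. A cell that retains glycerol builds up turgor and fortifies its wall in response. Heat adds stress, caspofungin blocks the fortification, and sorbitol relieves the pressure, so you would get the same results with a reinforced wall. Your plasmid would rescue either way. Three tests separate the explanations.

1. Wash log-phase cells, resuspend them in water at an A600 near 0.7, and add Zymolyase 20T to 150 µg/ml. Plot A600(t)/A600(0) beside wild type. Include no-enzyme tubes, because water alone is an osmotic shock.

2. Measure intracellular glycerol in unstressed cultures and normalize to culture density. Use fps1Δ, which lacks the export channel, as a positive control. You are looking for a rise of severalfold or more.

3. Delete both GPD1 and GPD2 in your mutant, then recheck lysis, Mpk1 and caspofungin. This is the test of causation, and a single deletion can miss it. Homozygous diploids help because they lyse more strongly and pick up fewer suppressors.

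Fast digestion, normal glycerol and no suppression support your proposed name. Slow digestion, high glycerol and suppression point to glycerol homeostasis. Insist that the tests agree, since Zymolyase reports digestibility rather than strength, and real wall mutants can become resistant by remodeling.

If glycerol is responsible, combine your deletion with fps1Δ and compare growth at a semi-permissive temperature, searching around 34.5°C. Overproduction should worsen the fps1Δ defect, whereas impaired Fps1 function should add nothing. Confirm by following labeled glycerol release after hypo-osmotic shock, allowing for poorer loading in channel mutants. Rescue by multicopy FPS1 and resistance to 5–10 mM arsenite, which enters through Fps1, add support. Do not rely on Fps1 abundance, since poorly active channel can accumulate.

The evidence for this alternative comes from one background, with turgor inferred, so let your own strain's results decide the name.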